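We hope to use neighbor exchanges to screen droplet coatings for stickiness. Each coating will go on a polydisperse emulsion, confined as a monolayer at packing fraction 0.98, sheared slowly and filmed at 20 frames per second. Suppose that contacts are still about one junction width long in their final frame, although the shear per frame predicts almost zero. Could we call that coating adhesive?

Your baseline converts an overall rate into a local one. Individual parts of a slowly driven system may move very fast, and then an untreated sample also departs from the calculated baseline.

Here, zero length is standing in for a non-adhesive control. Yet non-adhesive contacts in dense, confined emulsions can also collapse suddenly from about one junction width, by a mechanism not yet identified. Your screen could label every coating sticky.

That length alone therefore doesn't diagnose adhesion. Replace the junction-touching baseline with measurements on non-adhesive droplets of matching sizes. Find where rapid collapse starts in many events, varying frame rate and shear rate. Measure equatorial packing in every movie, and compare collapse lengths and yielding only at matched packing, since packing can affect yielding more than adhesion does. Confirm candidates separately, for example by the contact angle of uncompressed droplet pairs.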